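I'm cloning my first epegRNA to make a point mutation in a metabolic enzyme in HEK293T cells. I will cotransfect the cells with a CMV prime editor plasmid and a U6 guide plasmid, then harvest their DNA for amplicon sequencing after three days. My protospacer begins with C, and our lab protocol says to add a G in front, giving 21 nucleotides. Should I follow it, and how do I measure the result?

Best answer: Follow the protocol. An added G is a concern when prime editor and epegRNA arrive as a preassembled complex in virus-like particles. There the dose is small and brief, the guide tends to be limiting, and the extension can cost severalfold in editing at some targets. You are transfecting plasmids into the very cells you will sequence, so they will make both components for days. Under those conditions the extra G is often tolerated, and it helps U6 start transcription.

Here is how to proceed.

1. Take the 20 nucleotides directly upstream of your PAM and put one G before them. See whether the vector's overhang already provides it, so that you add it only once.
2. Design the primer-binding site and reverse transcription template as usual. The added G doesn't move the nick, whose position is set relative to the PAM. If the codons allow, include nearby silent substitutions to help the edit escape mismatch repair.
3. Clone the guide and verify the whole cassette by sequencing, including its 3′ motif.
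4. Cotransfect replicate wells using your lab's normal plasmid amounts. Include an untreated control and, if available, a guide known to work.
5. Harvest on day three, amplify across the target and sequence.
6. For each well, divide the number of reads carrying the correct edit without indels by the total number of aligned reads. Report indels separately, and use the untreated sample to judge background errors.

If editing is disappointing, look first at transfection efficiency and your positive control. If those are fine, try a few primer-binding site and template lengths, or another protospacer. Any individual guide can perform poorly, but nothing you describe calls for departing from the standard 21-nucleotide design.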